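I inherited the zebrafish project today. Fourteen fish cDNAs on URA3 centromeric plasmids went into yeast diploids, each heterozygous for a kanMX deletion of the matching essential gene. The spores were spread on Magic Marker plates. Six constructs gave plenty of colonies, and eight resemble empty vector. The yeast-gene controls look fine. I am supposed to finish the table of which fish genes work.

I can't write "no" for those eight yet. Plating can overlook perhaps a third of true rescues, and my controls only prove that strong rescue shows up. I'll dissect each, alongside vector and native controls, on nonselective agar until I have about fifteen Ura+ wild-type spores. After a week, I'll count recurring third or tiny survivors as rescue if they resist G418, grow without uracil and die on 5-FOA. Finding none means "no" only if both controls behave. Other labs' experience varies, so I'll keep both assays' results and see whether plating missed anything here.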